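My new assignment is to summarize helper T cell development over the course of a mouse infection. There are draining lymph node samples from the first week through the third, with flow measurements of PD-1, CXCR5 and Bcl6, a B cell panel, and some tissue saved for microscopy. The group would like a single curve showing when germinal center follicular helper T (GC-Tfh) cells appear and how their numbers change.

A quick curve of Bcl6-positive PD-1^hi CXCR5^hi cells would probably start too soon. In influenza, that population predates GCs, with Bcl6 resembling intermediate PD-1+ CXCR5+ cells, and becomes far brighter as GCs mature. I'll hold my gates steady and compare mean Bcl6 intensity between those two populations on each date. Cells go on my curve only when they clearly outshine the intermediate gate and both GC B cell counts and microscopy show GCs. Evidence across labs is inconsistent, so I must check that our model behaves this way.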